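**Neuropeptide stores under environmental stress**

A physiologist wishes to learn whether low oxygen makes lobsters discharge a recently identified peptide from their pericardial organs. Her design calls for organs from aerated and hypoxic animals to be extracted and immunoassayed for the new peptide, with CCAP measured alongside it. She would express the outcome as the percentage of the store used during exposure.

A second peptide reports faithfully on recovery only if missing tissue removes both in proportion. Shore crab pericardial organs show why this needs checking. Their ecdysis-triggering hormone (ETH) is packed beside the branchiocardiac veins, whereas CCAP and bursicon are widespread. Incomplete organs can yield many times less ETH, plausibly because the rich regions are missed. Any locally concentrated lobster peptide may carry the same risk.

The place to begin is double immunolabeling, to see whether the new peptide shares CCAP's territory. If it forms local clusters, take both organs intact from three to five unstressed lobsters. Extract one whole, and cut the other into the peptide-rich regions and what remains. Measure both peptides, confirm that the parts total the whole, and ask whether removing the rich regions lowers CCAP in step with the target.

During the experiment, score each organ before extraction and omit incomplete ones on anatomical grounds. Give a percentage only if both groups were demonstrably whole. If they were not, publish the recovered amounts alone, even with CCAP unchanged.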